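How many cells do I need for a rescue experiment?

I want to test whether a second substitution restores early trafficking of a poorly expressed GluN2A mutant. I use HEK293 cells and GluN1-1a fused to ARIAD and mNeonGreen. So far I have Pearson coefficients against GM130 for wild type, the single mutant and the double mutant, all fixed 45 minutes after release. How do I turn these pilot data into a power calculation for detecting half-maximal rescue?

A power calculation needs a gap between healthy and defective receptors, and your coefficients probably cannot supply one. Released GluN1/GluN2A gets to the HEK293 surface by 60 minutes without noticeably concentrating in the GM130 compartment. GluN1/GluN3A does concentrate there, but for your pair, complete rescue and complete retention may score alike. This doesn't prove Golgi bypass, as quick passage or a small exported fraction would look similar.

Redo the pilot with a surface measurement.

First, validate the switch, because not every lab sees the same behavior. Follow wild-type surface labeling at 0, 30, 60 and 120 minutes, alongside the ratio of mean receptor intensity inside and outside the GM130 mask. Add GluN3A samples at 0 and 30 minutes. A rising GluN3A ratio, with a flat GluN2A ratio and clear surface arrival, settles it.

Second, transfect one part tagged GluN1-1a to two parts untagged GluN2A. The next day, treat with 1 µM ligand for an hour. Each genotype needs a no-ligand control, and you also need treated cells with only GluN1-1a. These should be practically blank at the surface.

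Third, fix for seven minutes with 4% paraformaldehyde, omit permeabilization, label with anti-mNeonGreen and a far-red secondary, and postfix.

Fourth, compute surface label over native green for each whole cell after background subtraction, normalized to released wild type. Start with 50 or more cells per condition from separate transfections, and analyze logs with genotype and ligand as factors.

Now calculate power. Half rescue lies midway between the single mutant and wild type on the untransformed scale. Convert that target to a log difference from the single mutant, and use the variation between transfections to decide how many transfections you need.

Finally, see whether steady-state surface levels agree. Before crediting restored ER exit, use antibody uptake to exclude reduced internalization.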